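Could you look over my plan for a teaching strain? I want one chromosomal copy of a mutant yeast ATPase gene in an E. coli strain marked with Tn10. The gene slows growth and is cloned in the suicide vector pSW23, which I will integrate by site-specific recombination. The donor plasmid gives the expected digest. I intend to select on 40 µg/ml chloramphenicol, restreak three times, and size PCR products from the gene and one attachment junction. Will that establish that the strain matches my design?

Those PCRs could pass an altered strain. Tn10 supplies IS10, and with a single cat copy and a burdensome gene, chloramphenicol can favour cells in which IS10 has inserted about 50 bp ahead of the cat start codon. Its outward-facing promoters probably raise resistance. Your gene and junction could both look normal. The most useful change is to lower the dose before you select anything.

1. Plate the unmodified recipient on 10 µg/ml chloramphenicol. If it grows, find the lowest higher concentration that suppresses it. Simply dropping to the customary 25 µg/ml is not a safeguard.

2. Save some donor DNA, and check that its digest sized the backbone separately from the insert, with enzymes that do not cut IS10.

3. Select integrants at the low dose and use it in every later plate and broth. Purify by one restreak and freeze promptly, since added passages favour the altered form.

4. Keep your planned PCRs, and add one running from upstream of the cat promoter into the coding sequence. Use the donor as the size reference. An affected clone gives the designed length plus 1.3 kb, so allow enough extension time. Two products suggest a mixture.

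5. Screen plenty of independent colonies. Even with mild selection, be prepared to discard more than half of your integrants.

6. Sequence an enlarged product, looking for IS10 bounded by a 9 bp duplication. Continue only with clones giving the normal product alone, and retest the culture you distribute to students.

7. If none is clean, repeat the integration in a recipient verified to be free of IS10. A genotype without Tn10 is insufficient evidence.

The dose advice rests on limited evidence, and your yeast gene may behave differently. You can check by selecting portions of the same integration at 10 and 40 µg/ml and comparing their promoter PCRs.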